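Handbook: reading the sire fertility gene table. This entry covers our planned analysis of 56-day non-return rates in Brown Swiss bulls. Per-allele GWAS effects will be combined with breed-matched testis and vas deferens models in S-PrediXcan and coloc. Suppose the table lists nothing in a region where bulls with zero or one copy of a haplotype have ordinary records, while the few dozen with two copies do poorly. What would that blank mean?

It would not clear the region's genes. That pattern is recessive, and additive coding can miss such loci. For this breed and trait, recessive input yields candidates even with dosage models, so try it first.

1. Rescan with reference homozygote/heterozygote/alternate homozygote codes of 1/0/0 and 0/0/1, since either allele could be recessive. Require minor allele and tested homozygote frequencies above 0.5% to avoid tiny classes.
2. Keep each variant's coding with the smaller P value, reversing 1/0/0 signs so that effects refer to the alternate allele.
3. Run S-PrediXcan on additive and recessive inputs with identical models, filters and Bonferroni correction, so that only coding differs.
4. Colocalize both within ±5 Mb of either scan's peaks (P < 5×10⁻⁸), requiring PP.H4 > 0.8 and PP.H3 < 0.5 as evidence of a shared signal.
5. If extra genes appear, repeat steps 1–3 on simulated null traits preserving relatedness, because gene P values may be miscalibrated. Inflation calls for empirical thresholds.

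Linkage alone can carry a gene through, so enter survivors as candidates for follow-up.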